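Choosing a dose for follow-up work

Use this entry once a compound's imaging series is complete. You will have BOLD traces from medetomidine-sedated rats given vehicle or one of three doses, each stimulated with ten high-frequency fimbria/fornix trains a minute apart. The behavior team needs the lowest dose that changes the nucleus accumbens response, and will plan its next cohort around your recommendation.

The usual approach fits a curve through the dose means, but those means can mix two response states. Roughly half of sessions show probable afterdischarges, which alter even late responses. If the states differ by D, afterdischarge fractions p1 and p2 shift a contrast by (p1 − p2) × D, potentially favoring the wrong dose.

1. Scale hippocampal traces to their initial baseline without aggressive filtering, which would erase sustained elevations.
2. With doses masked, divide sessions at the gap between quick and slow first-response recovery. Use the hippocampus, because the accumbens may show no prolongation. If there is only one pattern, keep the sessions together.
3. Calculate accumbens responses as 100 × (signal / baseline − 1) against the preceding 12 seconds. Average trains five to ten per rat, because responses have settled by then.
4. Compare doses with vehicle within each adequately filled class, so that uneven mixing cannot choose the dose.
5. Supply class counts and the pooled curve, since a compound that changes afterdischarge probability can bias step 4.
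6. State which class supports your recommendation, and call it provisional if few rats remain.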